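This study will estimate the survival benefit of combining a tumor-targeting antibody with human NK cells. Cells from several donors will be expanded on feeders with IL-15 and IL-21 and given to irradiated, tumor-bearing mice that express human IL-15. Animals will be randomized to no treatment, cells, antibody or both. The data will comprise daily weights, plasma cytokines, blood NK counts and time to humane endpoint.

The customary approach would be to inject directly from stimulated culture and exclude animals that decline early. That would bias the comparison, because activated NK cells can themselves cause donor-dependent weight loss within 48 hours, concentrating exclusions in the arms receiving cells.

We will instead aim to prevent those losses. Every lot will be washed and held for its last 48 hours in cytokine-free RPMI with 10% serum, at one million cells per mL. This allows activation to wane, which washing alone does not achieve. Release will require reduced CD69 with retained viability, CD16, NKp46 and NKG2D.

Persistence and antibody-dependent activity are expected to be unaffected, but supporting evidence is sparse. Each donor must therefore qualify in irradiated pilot animals through stable weight, negligible plasma human IFN-γ and detectable human NK cells around day 21. Continued activation or weight loss will prompt a four-day hold or donor replacement.

The primary analysis will compare survival under the combination with each single treatment, accounting for donor and retaining all randomized animals. Early weight change will be reported separately.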